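Monomeric StayGold variants are not equally bright in live zebrafish embryos. In day-old embryos injected with codon-optimised mRNA for membrane-targeted proteins and imaged by confocal at 488 nm, mStayGold is about as bright as mNeonGreen. StayGold-E138D is about half as bright, and mBaoJin is also dimmer than mNeonGreen. What all three offer is slower bleaching at equal power. If you replace mNeonGreen and turn the laser down, expecting a brighter protein, you will lose signal. With the two dimmer variants, you lose signal even at unchanged power.

Why they differ is unknown. The molecules may perform differently in tissue, or the dimmer constructs may simply yield less protein. Either way, set power from brightness measured in embryos.

Of the three, choose mStayGold for time lapses, and keep your mNeonGreen power. You get similar signal with markedly less bleaching. Turning mNeonGreen down far enough to match StayGold's stability leaves inadequate images.

If you use E138D, don't underexpose it for fear of bleaching. Doubling the power from 1.9 to 3.9 W/cm² (power after the objective divided by scanned area) is a workable way to get comparable images, and it still outlasts mNeonGreen. At that power, expect to keep roughly half the signal or more over 800 consecutive frames, though the bleaching comparisons rest on little replication. StayGold does bleach at high power, such as 8.1 W/cm², and doubled power isn't established as harmless, so watch embryo health.

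Check brightness in your own preparation before fixing the settings:

1. Give each candidate and your current standard the same targeting tag and codon optimisation.
2. Co-inject each at the one-cell stage with mRNA for membrane-targeted mScarlet3. A dose of 40 pg of each mRNA works. The red signal controls for injection volume, but not for how much green protein is made.
3. Image at identical settings, subtract each channel's laser-off background, and divide mean green by mean red. Average within each embryo, then compare constructs.
4. For a dimmer candidate such as mBaoJin, first try your standard power divided by its relative brightness, and confirm that this restores your usual signal.
5. Compare bleaching at matched starting signal, because equal-power comparisons flatter dim proteins.

Don't count on the same ranking at other stages, with other fusions or in stable transgenic lines without measuring it.

If the candidate's green-to-red ratio matches your standard's, keep your power. If it is lower, switch variant, or raise the power until the signal matches and confirm that bleaching and embryo health remain acceptable.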